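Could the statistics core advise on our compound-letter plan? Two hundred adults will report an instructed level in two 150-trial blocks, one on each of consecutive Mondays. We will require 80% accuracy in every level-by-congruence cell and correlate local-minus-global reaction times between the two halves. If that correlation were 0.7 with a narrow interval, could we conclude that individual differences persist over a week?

People answering the wrong level would be the first worry, but your cell-by-cell accuracy rule screens them out. Agreement between halves also invites caution, because repeats flatter a measure when they share a temporary influence. With instructed letters, halves from one sitting can correlate near 0.7 while retest is only 0.3-0.4, probably for that reason, making this task look better than steadier matching tasks.

That requires both halves to come from one occasion. Yours fall a week apart, so your correlation already is a retest. A value of 0.7 would be unusually high for this task, but it would support your conclusion. Go ahead, and report it with its interval as one-week reliability.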